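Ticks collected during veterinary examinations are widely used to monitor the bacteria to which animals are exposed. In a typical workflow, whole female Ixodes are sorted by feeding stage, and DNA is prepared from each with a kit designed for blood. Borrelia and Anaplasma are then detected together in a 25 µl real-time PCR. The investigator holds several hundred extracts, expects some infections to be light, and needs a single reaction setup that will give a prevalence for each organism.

Once a tick has attached to a host, its extract may block amplification, even if the tick looks unfed and the DNA has been purified. Affected extracts typically lose a target entirely, while the remainder show no appreciable Cq delay. The two targets can differ in susceptibility. Loading 5–10 µl for sensitivity can consequently lower apparent prevalence, and spot-checking a few extracts can easily miss the loss.

The recommended input is 2 µl of undiluted extract, run in duplicate. Because the effect is not reported consistently, each laboratory should confirm this for itself.

Assemble 40–50 test-negative extracts from the survey, including all host species and feeding stages. Supply both targets in the master mix at 10,000 copies per reaction, and compare 2, 5 and 10 µl of each extract with a spike-only control. Review Cq values and count undetected spikes target by target. A volume passes only if both counts are zero; if none passes, reduce it further. Negatives obtained with more template must be rerun at the passing volume before prevalence is reported.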